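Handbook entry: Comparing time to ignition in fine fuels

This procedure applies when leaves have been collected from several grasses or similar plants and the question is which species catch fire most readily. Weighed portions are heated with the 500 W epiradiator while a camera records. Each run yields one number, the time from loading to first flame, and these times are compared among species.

1. Hold the sample about 1 cm above the disc on 2-mm wire mesh. Fine leaves touching the disc can ignite at once, which erases species differences that extra runs are unlikely to recover.
2. Confirm 370–400 °C at the bare mesh by thermocouple, under a steady upward airflow of 0.1 m/s, because wattage alone does not define the heating.
3. Load 0.2 g of 2-cm pieces. Less may not light, and more lets pile height matter.
4. Try the thinnest, driest and the thickest, wettest material first, since these settings have little validation. Raise the mesh if flames are immediate, and lower it if leaves only smoulder. Then leave it fixed so that runs are comparable.
5. Film at 25 frames per second and divide the frames from loading to flame by 25. Expect roughly 1–4 s, which comfortably exceeds the timing resolution.
6. Run each plant both fresh and dried (70 °C for at least 48 hours), because water content can drive an apparent species ranking.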